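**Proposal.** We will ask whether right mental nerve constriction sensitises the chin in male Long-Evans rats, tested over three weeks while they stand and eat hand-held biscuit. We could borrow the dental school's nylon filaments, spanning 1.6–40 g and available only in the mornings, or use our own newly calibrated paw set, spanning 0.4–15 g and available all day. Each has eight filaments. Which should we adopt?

**Review.** The second option lets a limit set on one target judge another. Whatever falls short of such a test gets recorded as absent, however real it is. Microbiologists can write off a weakened CRISPR defence because it fails to stop phage plaques, which probably mask partial protection, although it still cuts plasmid uptake.

The paw set would similarly lump moderately sensitive chins with insensitive ones. A drop from 30 to 18 g would be reported as no effect.

Borrow the dental set. Rats trained to eat continuously in this posture have thresholds averaging about 16–32 g, so the series must reach 40 g. Start at 8 g and collect three baselines.

Please specify the analysis too. For unknown reasons, the uninjured side's threshold can roughly double within three weeks while the injured side stays put. That gap resembles hypersensitivity, so require a fall from the injured side's own baseline, compared with shams.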